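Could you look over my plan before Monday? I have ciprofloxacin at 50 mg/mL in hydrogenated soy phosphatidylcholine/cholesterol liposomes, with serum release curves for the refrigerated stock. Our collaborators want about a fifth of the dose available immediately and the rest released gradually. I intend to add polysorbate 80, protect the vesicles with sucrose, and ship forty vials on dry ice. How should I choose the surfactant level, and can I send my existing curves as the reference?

Change the surfactant first. Polysorbate 80 agglomerates these liposomes on freezing, even with sucrose. Polysorbate 20 and Brij 30 both tolerate it, and 0.1% polysorbate 20 should land near your target.

1. Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, about 4:1 sucrose to lipid by weight.
2. Prepare 0, 0.05, 0.1 and 0.2% polysorbate 20, keeping some of each unfrozen.
3. Equilibrate for thirty minutes, then freeze 1 mL aliquots in liquid nitrogen.
4. Thaw at room temperature and vortex. Inspect immediately and after thirty minutes, rejecting deposits or growing cloudiness.
5. Measure free drug promptly and choose the level from these thawed values, since most leakage happens during freeze-thaw.

Send new curves. Freezing crystallizes the encapsulated drug, so expect it to leave at roughly half the unfrozen rate. The surfactant mostly sets the burst. Report that separately from subsequent release, 100 × (R30 − R0)/(100 − R0), using percent free drug at zero and thirty minutes.

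These expectations rest on limited replication, so check vials held under your shipping conditions.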